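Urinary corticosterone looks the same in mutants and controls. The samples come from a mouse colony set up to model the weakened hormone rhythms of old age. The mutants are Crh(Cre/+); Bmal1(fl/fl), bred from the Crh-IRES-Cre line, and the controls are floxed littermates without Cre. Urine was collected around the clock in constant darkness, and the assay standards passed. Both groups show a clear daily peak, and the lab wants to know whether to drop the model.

**Likely cause:** BMAL1 is probably still present. With a single Cre copy, this cross can leave the protein in paraventricular CRH neurons, so matching profiles say little about whether their clock matters. Collecting more urine will not help.

**Check:** Not every lab finds this, and the supporting evidence is slim. Stain your own animals for CRH and BMAL1 together, 24 hours after intraventricular colchicine to reveal the cell bodies.

**Fix:** If BMAL1 remains, mate the existing mutants to each other. Test pups for both wild-type and knock-in Crh alleles, and keep the quarter that are Crh(Cre/Cre) as knockouts. Before scaling up, confirm that their CRH neurons are normal in number and lack BMAL1, while adjacent cells and the suprachiasmatic nucleus retain it. Repeat the collection in darkness, scoring amplitude and peak time per mouse. Successful deletion may roughly halve amplitude and scatter the peaks.

**Control:** Run age-matched Crh(Cre/Cre); Bmal1(+/+) mice alongside to detect effects of the doubled knock-in. Give up the two-copy approach if these mice are abnormal.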